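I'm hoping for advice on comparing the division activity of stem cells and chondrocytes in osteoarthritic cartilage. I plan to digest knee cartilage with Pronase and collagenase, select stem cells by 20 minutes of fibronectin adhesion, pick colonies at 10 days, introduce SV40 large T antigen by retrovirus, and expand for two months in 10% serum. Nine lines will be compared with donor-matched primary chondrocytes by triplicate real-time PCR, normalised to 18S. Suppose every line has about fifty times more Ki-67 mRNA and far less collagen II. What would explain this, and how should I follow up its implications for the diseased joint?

Ki-67 mRNA largely reflects how many cells are cycling at harvest. SV40 large T antigen disables Rb and p53, releasing E2F and driving cells through the cycle. Only the stem cell lines receive it, along with colony selection and two months in serum, whereas primary adult chondrocytes are mostly quiescent. Against such a low baseline, this treatment could readily produce the entire fiftyfold difference. Ordinary chondrocytes treated likewise would probably look similar, and agreement among nine lines would simply reflect their shared treatment.

Collagen II has a related problem. Progenitors may well express less of it, but chondrocytes themselves lose most of their collagen II expression within a few monolayer passages. Expansion alone is therefore sufficient to explain this difference too. Variation in 18S with growth state is far too small to account for fiftyfold.

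The likeliest explanation is immortalisation and growth in serum, together with dedifferentiation. The result would not show that stem cells divide faster than chondrocytes in the osteoarthritic joint, so follow-up should first establish whether any native difference exists. Cartilage sections can be stained for Ki-67 alongside candidate progenitor markers such as CD166, with collagen II transcripts localised by in situ hybridisation, comparing damaged and preserved regions. Because those markers are imperfect, freshly isolated fibronectin-adherent and non-adherent cells should also be compared before expansion. Growth capacity can be measured separately by EdU uptake in untransformed cells at matched early passage, while donor chondrocytes taken through the full T antigen protocol would show how much the procedure itself creates.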